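A stem cell biologist might reasonably assume that cultures rich in FOXA2, LMX1A and OTX2 have become midbrain progenitors. These markers spread before that identity is complete, however, and ending Hedgehog stimulation on their evidence can leave another midbrain marker, EN1, scarce.

An engineer might equally trust microchannels that faithfully copy their mould. In a water-softening polymer, much of their depth then vanishes during soaking and sealing. Each inspection flatters the product because a harder requirement lies beyond it.

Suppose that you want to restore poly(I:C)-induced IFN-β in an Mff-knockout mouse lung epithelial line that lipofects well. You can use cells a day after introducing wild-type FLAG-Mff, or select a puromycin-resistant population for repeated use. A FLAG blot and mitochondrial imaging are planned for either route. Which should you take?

Your blot, like the progenitor markers, reports presence, and your images, like the mould inspection, report form. Both could approve cells that cannot signal, leaving you to suspect an off-target mutation needlessly.

Take the transient route. In embryonic fibroblasts, stable wild-type Mff can fail to rescue interferon, probably because excessive phosphorylation at serine 146 favours fission over signalling. Whether epithelial cells behave this way needs checking.

1. Identify this AMPK site in your isoform, since splicing changes the numbering.
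2. Start with 1.25 µg of plasmid per well of a six-well plate, with matched empty-vector and unstimulated controls.
3. At about 24 hours, compare phosphorylated to total Mff against parental cells.
4. Transfect 1 µg/mL poly(I:C), and look for IFN-β mRNA above the knockout control about eight hours later.
5. If a stable line becomes necessary, test non-phosphorylatable S146A beside wild type in the same way.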